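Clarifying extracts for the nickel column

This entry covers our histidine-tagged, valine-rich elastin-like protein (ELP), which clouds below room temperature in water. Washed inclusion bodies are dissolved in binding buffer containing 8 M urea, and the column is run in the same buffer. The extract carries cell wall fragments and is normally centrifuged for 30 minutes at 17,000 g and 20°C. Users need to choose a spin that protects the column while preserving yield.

1. Check the solvent, because it determines whether spin time costs product. In cold water, a hydrophobic ELP on the verge of aggregation can stay mostly suspended yet lose around a third over half an hour, roughly twice the loss at 2 minutes. During temperature cycling, shorten that spin before resorting to urea, which at 4 M can suppress the transition through 50°C.

2. Note that this extract is already in 8 M urea. The transition is suppressed, so early aggregates are not a concern. Nickel capture depends on the tag and requires no warm precipitation, so the urea can stay.

3. Centrifuge for the full 30 minutes at 17,000 g and 20°C. Dissolved ELP will remain in the liquid, and thorough removal of fragments keeps the column from clogging.

4. Decant without disturbing the pellet, and save a little of each fraction for the routine gel, which will reveal any incomplete extraction.

5. Load the supernatant onto the equilibrated column as usual.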